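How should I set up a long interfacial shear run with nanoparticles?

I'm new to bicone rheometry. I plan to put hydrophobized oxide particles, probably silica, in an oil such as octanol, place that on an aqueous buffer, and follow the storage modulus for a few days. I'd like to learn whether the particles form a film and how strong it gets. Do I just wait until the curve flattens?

Waiting can leave you reporting sediment as a film. Hydrophobized silica of either charge settles in octanol over buffer. With negative particles, expect a cloudy interface after about a day and a modulus still rising after two, probably because the oil absorbs water and particles pile up where the bicone senses them. Positive particles plateau in about half a day at neutral pH, but cloud the interface at around two days.

The supply is large. Roughly a fifth of the silica can leave the bulk in a day, which for 0.5 wt% of 30 nm particles in 10 mm of oil is up to about 200 monolayers.

1. Prepare three standing samples, with your particles in dry oil, saturated oil and dry oil over buffer. Do this for any dense particle in an upper oil that takes up water.

2. Use the same vessel material and oil depth as the cell. A plastic tube can look fine while the same dispersion settles elsewhere.

3. Follow haze, deposit and supernatant concentration for the whole planned run. The earliest change gives the onset, which is the most important number for your schedule.

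4. Test adsorption separately by pendant drop tension against a particle-free blank, with positive silica at neutral pH as a control that lowers it. Negative silica hardly moves the tension in half an hour, which leaves sparse or slow adsorption possible.

5. If you are choosing an emulsifier, make emulsions too. Silica that settles here can still stabilize them when mixed vigorously.

6. If all three samples stay dispersed, presaturate your liquids and interpret the modulus in the ordinary way.

7. If they settle, try the most stable condition first. Octanol dried to 0.03–0.06 wt% water is an option, though the rise still occurs, and presaturating might make things worse. Finish your amplitude sweeps before the onset, and call the result a film modulus only if you have independent evidence of adsorption.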